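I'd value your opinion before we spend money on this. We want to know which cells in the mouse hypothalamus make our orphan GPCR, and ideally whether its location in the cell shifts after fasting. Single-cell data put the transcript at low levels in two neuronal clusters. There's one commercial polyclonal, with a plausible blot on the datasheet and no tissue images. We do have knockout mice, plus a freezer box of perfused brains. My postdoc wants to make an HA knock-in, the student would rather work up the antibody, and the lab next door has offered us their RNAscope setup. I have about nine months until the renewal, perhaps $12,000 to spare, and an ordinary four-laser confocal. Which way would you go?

I'd start RNAscope now, since it is your surest route to a renewal figure. Combine the receptor probe with a marker for each cluster, and check the stored brains with positive and negative control probes first. Allow roughly $3,000 and two months. Your knockout is a clean negative only if it lacks the probed RNA region.

That identifies the cells, but a shift in location requires seeing protein. Give the student six weeks and about $1,000 to compare wild-type and knockout sections side by side, trying a dilution series with and without antigen retrieval and tyramide amplification. GPCR polyclonals often fail this test, so stop if the knockout looks the same.

If it fails, the HA knock-in is the better route to localisation, but could consume the remaining money and take nine to twelve months to yield validated cohorts. Get a quote now and present it as a renewal aim. Meanwhile, have the postdoc check tag placement in cultured cells, since either terminus can affect trafficking. Even tagged, a scarce receptor may need amplification.

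Include fed and overnight-fasted mice in the RNAscope, about five per group, perfused at the same time of day. Adding Fos will show whether fasting activates those neurons, giving you a useful result even without localisation.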